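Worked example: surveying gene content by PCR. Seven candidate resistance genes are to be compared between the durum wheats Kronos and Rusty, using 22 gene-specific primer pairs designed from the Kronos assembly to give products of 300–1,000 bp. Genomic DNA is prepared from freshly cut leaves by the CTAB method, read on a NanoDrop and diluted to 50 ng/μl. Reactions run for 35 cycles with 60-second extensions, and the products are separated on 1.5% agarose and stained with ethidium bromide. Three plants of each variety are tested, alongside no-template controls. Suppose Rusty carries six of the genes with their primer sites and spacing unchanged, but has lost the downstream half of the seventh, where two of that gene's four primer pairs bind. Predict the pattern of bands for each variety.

I start by matching primers to templates. All 22 pairs were designed from Kronos, so each has a target there. In Rusty, the six intact genes account for 18 pairs, with unchanged sites and spacing. The seventh accounts for four, of which two bind in the retained half and two have lost their sites. Sixty seconds of extension is adequate for products up to 1,000 bp, and 1.5% agarose resolves that range well.

Could degraded Rusty DNA make a present gene look absent? It would have to be broken so extensively that hardly any intact stretches of a few hundred to a thousand bases remained. A NanoDrop would not reveal that, but CTAB extraction from fresh leaves normally gives fragments of tens of kilobases, and 35 cycles needs little intact template. Degradation would also tend to remove the longer products across all the genes, and would not pick out two neighbouring targets in three separate plants. The other Rusty reactions provide a check on template quality, so I can dismiss this.

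I also consider that durum is tetraploid, so a homoeologue or related resistance gene might supply a band despite the deletion. That would require both primers to bind the other copy well enough to amplify it. The pairs are described as gene-specific, and the Kronos assembly allows them to be checked against both subgenomes, so I have no particular reason to expect it.

I therefore predict that all three Kronos plants will give a band of the designed size with all 22 pairs. All three Rusty plants will give matching bands with 20 pairs, comprising the 18 for the six intact genes and the two upstream pairs of the seventh. The two downstream pairs will give no product in Rusty, rather than shorter bands, because their binding sites are gone. The no-template controls should be blank apart from possible primer dimers.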